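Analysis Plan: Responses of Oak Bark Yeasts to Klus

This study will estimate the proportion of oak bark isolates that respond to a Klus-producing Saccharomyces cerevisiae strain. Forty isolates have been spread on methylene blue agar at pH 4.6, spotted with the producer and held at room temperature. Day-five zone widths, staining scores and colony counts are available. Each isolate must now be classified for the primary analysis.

Existing scores capture only inhibition and death, and could jointly miss a late, white, raised halo of viable, elongated cells. We will therefore retest apparent negatives alongside a verified cured producer. Because halo timing is uncertain, a known halo-forming pair will set the endpoint. Using a fixed shape criterion, we will compare elongated-to-normal cell ratios near each spot and in distant lawn. Halos will count as toxin responses only when absent around the cured strain. "No response detected" will require working controls and no inhibition, death or shape change after extended incubation.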